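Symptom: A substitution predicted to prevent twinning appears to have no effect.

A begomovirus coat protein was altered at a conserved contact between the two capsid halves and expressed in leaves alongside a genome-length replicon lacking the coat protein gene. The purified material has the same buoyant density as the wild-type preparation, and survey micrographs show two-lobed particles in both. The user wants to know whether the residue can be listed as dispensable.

Possible cause: The two-lobed objects may be doubles, meaning adjacent isometric shells that have not fused. Genome-length DNA allows these to form without a working geminate interface. They band normally because density chiefly reports the protein-to-DNA ratio.

Action: Inspect where the lobes meet. Accept a particle as geminate (G) only if a straight line crosses its entire width. Score two rounded outlines without that line as a double (D), and lone shells as singles (I). List uncertain particles separately.

Work blind, using criteria fixed on wild type from the same expression system. Match the handling, because doubles appear fragile. Calculate G/(G + D + I) and G/(G + D). Zero geminates among n particles gives a 95% upper limit of about 3/n. Resolve unclear junctions by comparing class averages with a known geminate structure.

Decision: True geminates at the control frequency mean that the substitution is tolerated. Only doubles and singles, when the control makes geminates, mean that the interface is disrupted. This scoring has not been validated, so cross-check both proteins with half-length DNA, where a defective mutant should give only singles.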